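The point of Fura-2 is to measure calcium without caring how much dye a cell holds. You excite at two wavelengths and divide. But the two signals can fade at unequal speeds, and then the ratio slides while calcium stays put. So you record a quiet stretch first, and fit the slide.

The general point is that a ratio can have a shape even when there's nothing to report. Now let's try a plant.

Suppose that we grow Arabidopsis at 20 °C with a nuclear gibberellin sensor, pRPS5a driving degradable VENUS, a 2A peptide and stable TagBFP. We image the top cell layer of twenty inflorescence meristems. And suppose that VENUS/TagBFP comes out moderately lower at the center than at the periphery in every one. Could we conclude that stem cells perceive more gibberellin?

Again we're dividing two signals and assuming a flat background, and any departure from flatness will be read as biology. Swap time for distance across the meristem, and calcium for hormone. A downward bend in the baseline would look just like extra degradation, in all twenty plants.

And there is such a bend. Take the degron out of this reporter, and the ratio still drops at the center. We don't know why, and I'm not suggesting that it's fading. So no, we couldn't conclude that yet.

Nor can we record a quiet stretch, because the plant's own hormone is already there. We need a second, nondegradable line, otherwise matched and identically imaged. Map its ratio, and calculate center over periphery for every plant in both lines. Divide the sensor mean by the control mean, bootstrap the plants, and claim stronger central signaling only if the interval lies below one.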